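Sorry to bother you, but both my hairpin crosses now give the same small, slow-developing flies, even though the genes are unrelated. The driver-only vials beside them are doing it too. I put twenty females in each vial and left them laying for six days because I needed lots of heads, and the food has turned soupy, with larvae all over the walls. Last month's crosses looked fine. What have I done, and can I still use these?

You've almost certainly overcrowded the vials, which is common and easily fixed. Twenty females laying for six days produce far more larvae than a vial can feed, so they churn the food to soup, develop slowly and emerge small. The affected driver-only vials point to the culture conditions, and your stocks should be fine.

I wouldn't use these flies for measurements. Larval underfeeding changes size, metabolism and nutrient signalling, and it won't be equal across vials, so the controls can't correct for it. They are still useful for practising head collection or testing antibodies, and those from pure stocks can serve as parents.

For the next round:

1. Use about five females and three males per vial, or twenty females and ten males per bottle, with a little yeast. If you still have the original parents and they're laying well, split them onto fresh food today.
2. Move the parents every two days, keeping each vacated vial. Successive broods will give you plenty of heads, though broods from the same parents are best counted as one biological replicate.
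3. Aim for roughly 50 to 100 larvae per vial, with similar numbers across genotypes. Shorten laying to one day if the food starts to liquefy.
4. Expect adults from about day ten at 25°C. Collect over one or two days, age them equally on fresh food, and snap-freeze at the same time of day. You can bank them at minus 80°C until you have enough.

To rescue flies from the current vials, push a strip of clean tissue into the food to soak up liquid, or spoon some larvae into fresh vials.

If uncrowded vials also give small, slow flies, try a new batch of food and check the incubator with a separate thermometer, since cool temperatures slow development. A slimy film or foul smell at low density suggests bacteria, in which case restart from backup stocks or bleached embryos.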